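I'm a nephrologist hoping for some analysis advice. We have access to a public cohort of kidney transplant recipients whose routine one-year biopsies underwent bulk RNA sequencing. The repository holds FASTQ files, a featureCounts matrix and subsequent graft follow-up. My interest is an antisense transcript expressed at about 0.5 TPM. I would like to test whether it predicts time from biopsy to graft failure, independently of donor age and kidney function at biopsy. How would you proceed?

I would quantify this transcript twice and carry both versions through the analysis. It has few reads, and its annotation and any overlap with the opposite gene affect which ones are counted. Modeling only the deposited matrix would hide whether your answer depends on those rules. Trying other pseudocounts would not help, as recipients would keep their ranks.

1. Generate a second quantification from the FASTQ files, for example with Salmon, using the correct library strandedness. Confirm that both annotations include your transcript. A copy of the deposited matrix from another website does not count.

2. Record which version is primary before opening the graft outcomes.

3. Match by recipient and sequencing library, keeping one biopsy per person and only people with both values and complete covariates. Normalize raw counts, and log each version once.

4. Measure agreement with Spearman and Pearson correlations and the share of recipients who stay on the same side of the median. About half would do so by chance. Poor agreement means the versions cannot substitute for each other.

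5. Calculate z = (x − mean)/SD separately for each version in those recipients, so that the effects share a scale.

6. Fit the same Cox model twice, using continuous z, donor age and kidney function. Should a covariate fail the proportional hazards check, stratify on it identically in both, grouping it first if needed.

7. Present both hazard ratios per standard deviation with their intervals, the agreement measures, and the software and annotation releases.

Similar effects justify calling the association robust to these two pipelines. If the conclusions diverge, lead with your primary estimate and flag it as processing-sensitive, however attractive the other looks. One significant and one nonsignificant result do not prove that the effects differ.

The direct evidence for this concern is limited and comes from tumors, so step 4 is how you learn whether it affects your biopsies. You will still need different recipients for replication.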